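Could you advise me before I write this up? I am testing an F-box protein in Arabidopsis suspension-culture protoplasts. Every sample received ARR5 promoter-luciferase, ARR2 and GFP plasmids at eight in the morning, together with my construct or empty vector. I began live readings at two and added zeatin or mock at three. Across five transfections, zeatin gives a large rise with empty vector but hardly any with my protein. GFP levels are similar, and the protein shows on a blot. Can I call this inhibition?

Yes. Flat curves can mislead when cells sit overnight and basal luciferase masks induction, or when the reporter lacks a co-expressed B-type regulator and barely responds anyway. You started at six hours with ARR2 present, and your control rises strongly, so neither concern applies.

Analyse the data you have. For each transfection, subtract the mock well's post-treatment area under the curve from the zeatin well's area to obtain S. Report 1 − S(your protein)/S(empty vector), with its replicate scatter, as inhibition of the cytokinin response. Your schedule and plasmid mix can stay as they are.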